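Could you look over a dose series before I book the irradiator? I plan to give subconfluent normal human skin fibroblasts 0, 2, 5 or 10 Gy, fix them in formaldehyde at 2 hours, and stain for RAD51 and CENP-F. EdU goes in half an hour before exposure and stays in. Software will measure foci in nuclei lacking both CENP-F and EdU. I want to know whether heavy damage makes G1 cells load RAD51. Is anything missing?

Think about the two hours that separate the damage from your reading of phase. A marker tells you where a cell has ended up, and if cells can move on during the wait, something acquired at one stage gets recorded under the next.

In your dishes, cells hit in G2 or mitosis may divide, each leaving two damaged nuclei without CENP-F. They won't have EdU either, since their DNA was copied before you added it. You might expect the checkpoint to hold them back, but some probably get through even at 10 Gy. You could then see a convincing rise with dose that owes nothing to cells irradiated in G1. The evidence for this is indirect and comes from one fibroblast line, but carry-over could account for the whole signal.

What's missing is a parallel series that cannot divide. At every dose, including zero, pair a vehicle dish with one given 50 ng/mL nocodazole an hour before exposure. Keep the drug there until fixation, including in any fresh medium. Reject mitotic and 4N cells, since those that slip out of arrest can resemble G1, and make sure that S/G2 nuclei still form foci. Measure about 200 G1 nuclei per condition in each of three runs, and subtract each series' own sham. If the curve flattens in nocodazole, the foci probably came through division. If it holds, you have support for loading in G1.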